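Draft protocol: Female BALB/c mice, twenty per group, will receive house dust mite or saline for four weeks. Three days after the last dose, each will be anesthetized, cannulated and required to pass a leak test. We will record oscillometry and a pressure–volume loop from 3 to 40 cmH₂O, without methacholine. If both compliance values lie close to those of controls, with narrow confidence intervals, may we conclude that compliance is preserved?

Comments: A leaking cannula would be most reviewers' first concern, but you test every animal for that.

More important is that both measurements set out from an imposed pressure, with the contents of the system unknown. Methods that share a starting condition can share a blind spot, and then neither their agreement nor their precision says anything about what both omit.

In these mice, oscillometry shows a deficit of about 3% and partial loops about 6%, while full-range loops from degassed lungs show about 35%. Both kinds of loop reach the same peak, so the uniform starting volume is probably responsible. You could therefore report preservation in lungs that have lost a third of their full-range compliance. The draft supports only the statement that these two maneuvers detected little or no difference. Amend it as follows.

1. Complete the planned recordings first, because degassing is terminal.
2. Under deep anesthesia, supply pure oxygen for about five minutes, then seal the airway for about five.
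3. Inflate slowly to 40 cmH₂O and deflate to −10 cmH₂O.
4. Calculate ΔV/ΔP on the deflation limb, in one fixed window around 3–7 cmH₂O.
5. Rest your conclusion on this value, and name the maneuver beside every compliance you report.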